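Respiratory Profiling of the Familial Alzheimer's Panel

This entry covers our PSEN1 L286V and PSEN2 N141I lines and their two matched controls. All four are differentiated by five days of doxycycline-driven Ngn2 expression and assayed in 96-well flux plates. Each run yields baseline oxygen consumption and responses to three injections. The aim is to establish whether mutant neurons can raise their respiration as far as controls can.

1. On day 5, remove doxycycline and give all lines medium containing 2% B-27 minus antioxidants, renewed every three days. This is the primary condition, because the regular supplement can make mutant spare capacity appear intact.

2. Maintain duplicate wells in complete B-27. Experience elsewhere is mixed and the antioxidant explanation is unproven, so confirm it for this panel.

3. Prepare plates for both day 12 and day 20. A deficit may be visible at the first date with miR-9/9* and miR-124 co-induction, but only at the second with Ngn2 alone.

4. Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and finally 0.5 µM rotenone and antimycin A. Deduct the final rate from the FCCP and last baseline rates to remove nonmitochondrial consumption. Record corrected maximal over corrected basal as spare capacity.

5. Check nuclear counts and maturation markers, since dying or immature cultures can mimic a deficit. If controls decline, shorten antioxidant withdrawal equally throughout the panel.

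6. Log any loss as vulnerability under reduced antioxidant support, because it may be absent in richer medium.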